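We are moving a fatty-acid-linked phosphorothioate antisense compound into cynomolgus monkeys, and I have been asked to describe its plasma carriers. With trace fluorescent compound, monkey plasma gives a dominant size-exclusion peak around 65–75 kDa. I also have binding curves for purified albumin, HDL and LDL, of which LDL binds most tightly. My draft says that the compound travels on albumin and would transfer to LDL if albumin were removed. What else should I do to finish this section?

Both statements need testing, because your panel omits proteins that bind the oligonucleotide itself. Histidine-rich glycoprotein (HRG) can do so with low-nanomolar affinity, and it is close enough to albumin in size to hide in your peak.

First, add HRG and transferrin to the panel, using monkey proteins where possible. Measure Kd for both conjugated and unconjugated compound by fluorescence polarization with 2 nM probe. Similar affinity for both forms points to binding that does not need the lipid.

Second, measure each carrier's abundance and calculate w = C/Kd, where C is the molar concentration of binding sites. At trace levels, its share is about w/(1 + Σw). This step matters most. For illustration, 0.1 µM LDL with a Kd of 4 nM scores 25, whereas 1 µM HRG with the same Kd scores 250, assuming one site each. Albumin typically scores in the low thousands, so it may well lead in normal plasma without LDL being next in line.

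Third, drop albumin from the calculation and sum the shares within each elution window. Use measured concentrations for the remaining proteins, since animals chronically lacking albumin can compensate by raising them. With weights like those above, the main peak stays at 60–80 kDa and little reaches lipoproteins.

Fourth, check this in whole and albumin-depleted plasma. Include free probe and unconjugated controls, and titrate each plasma to compare overall affinity.

Finally, selectively deplete each leading candidate and add it back. Name a carrier when its signal falls and returns accordingly.

The evidence for a persistent peak is limited and comes from mice, and HRG's role is unconfirmed, so monkeys could differ. The weights are only an equilibrium guide, and columns can lose short-lived complexes. Repeat at your intended exposure, where scarce carriers may saturate.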